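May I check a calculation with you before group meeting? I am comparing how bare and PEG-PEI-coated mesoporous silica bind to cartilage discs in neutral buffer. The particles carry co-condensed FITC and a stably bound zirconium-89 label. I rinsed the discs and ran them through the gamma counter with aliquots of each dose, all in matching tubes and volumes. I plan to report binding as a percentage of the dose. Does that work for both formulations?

Gamma counts arise from nuclear decay, which is unaffected by local pH or nearby amines. PEG-PEI can badly skew a comparison based on fluorescein emission by dimming the dye, but your measurement uses the zirconium, so go ahead as planned.

Subtract background, correct all counts to one reference time, and scale each dose aliquot to the full volume applied. Then calculate 100 × disc counts/dose counts for each formulation. Compare those percentages directly, and show the spread among your discs.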